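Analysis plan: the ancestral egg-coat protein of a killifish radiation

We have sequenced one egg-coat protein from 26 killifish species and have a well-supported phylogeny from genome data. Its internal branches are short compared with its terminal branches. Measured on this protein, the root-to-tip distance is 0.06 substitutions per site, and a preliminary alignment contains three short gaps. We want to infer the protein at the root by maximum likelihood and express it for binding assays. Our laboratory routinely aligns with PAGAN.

We will align with PAGAN and supply the genome phylogeny as its guide tree.

That choice would need rethinking for a family with short internal branches, roughly one substitution per site from root to tip, and indels approaching one per twenty substitutions. Under those conditions, even the correct guide tree can worsen the root obtained through PAGAN or Clustal Omega, and MAFFT L-INS-i or E-INS-i is preferable. Our root lies only 0.06 substitutions per site from the tips. Sequences this similar leave little doubt about which residues correspond, so aligners should give much the same answer.

The analysis will proceed as follows.

1. We will run the alignment and inspect the gapped regions for annotation errors.
2. We will perform marginal reconstruction on the untrimmed alignment and the genome phylogeny, inferring indels by likelihood.
3. We will report the most probable root sequence with its posterior probabilities, marking weakly supported sites.

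That sequence will go forward to expression. No comparison of aligners is planned.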